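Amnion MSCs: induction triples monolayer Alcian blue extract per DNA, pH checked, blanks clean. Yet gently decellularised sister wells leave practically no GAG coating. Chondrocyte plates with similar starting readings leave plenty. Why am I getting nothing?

My best bet is that your MSCs' Alcian blue signal is mostly inside the cells, so it leaves with them. Induced MSCs can stain strongly while depositing little matrix. Extraction pools cellular and matrix dye, and neither dividing by DNA nor comparing with uninduced wells separates them. Chondrocytes anchor aggrecan in a hyaluronan and collagen network that survives washing.

This isn't established for amnion, so first examine an intact well stained at pH 1, before extraction, at 10× and 20× in brightfield and phase contrast. Intracellular blue follows cell bodies and leaves clear gaps, whereas matrix extends between and beyond them. Judge clumps by their edges.

I'd consider three explanations, in this order:

- There is little anchored matrix. Staining would follow the cells, with scant aggrecan or collagen II between them. Try three to four weeks at high density with 10 ng/mL TGF-β3 and 50 µg/mL ascorbate-2-phosphate, counting only extracellular blue as progress. Ficoll crowding may help collagen deposition, but avoid dextran sulphate and carrageenan, which bind the dye.
- The matrix peels off. Contractile MSC sheets can leave in one wash, taking collagen and GAG together. Precoat with fibronectin, add liquids down the wall and avoid vacuum aspiration.
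- The treatment extracts GAG from an immature matrix. Collagen would remain while GAG disappears. Shorten the detergent or ammonia step, or try freeze-thaw followed by DNase.

If you see matrix or can't tell, decellularise MSC and chondrocyte wells side by side, watching under phase contrast and saving every solution. Spin the washes, then run DMMB on the supernatants and on papain digests of the pellets, remaining coating and an intact well. Use matched standards because detergents interfere. Immunostain sister wells before and after for aggrecan and collagens I and II, without permeabilising. Little extracellular staining beforehand supports the first explanation, floating sheets the second, and retained collagen with lost aggrecan the third.

Also look at dye and DNA per well separately. Cell loss during induction can triple the ratio without adding GAG, and similar ratios can hide much less material than in the chondrocyte wells.

If longer induction still leaves nothing, try making the matrix in micromasses or pellets and processing it into a coating. Section a few first, since cells with only intracellular blue may make little in 3D too. Or use chondrocyte matrix if the source isn't essential.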